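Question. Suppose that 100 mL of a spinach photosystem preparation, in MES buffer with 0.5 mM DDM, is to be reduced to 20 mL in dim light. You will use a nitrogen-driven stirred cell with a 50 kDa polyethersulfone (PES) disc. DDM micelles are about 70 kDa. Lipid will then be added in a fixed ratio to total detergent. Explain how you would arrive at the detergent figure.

Model answer. The figure depends on how much of an additive survives a filtration designed for something else. A membrane's nominal rating is an unreliable guide to this, since devices with the same rating can pass an additive or hold much of it back. Calculations built on the rating inherit that uncertainty.

Here, reasoning that 70 exceeds 50 gives 2.5 mM free DDM. If the disc passes it freely, the true value is 0.5 mM, and too much lipid will be added.

Retention depends on the device and the starting concentration, and cannot be deduced from micelle mass. Dilute DDM goes through 50 kDa PES spin concentrators, yet builds up in 50 kDa regenerated cellulose and 30 kDa PES ones. Because this is unexplained, free passage through a stirred PES disc is only a suspicion.

I would therefore run protein-free buffer at the same pressure, stirring speed and volumes. I would assay feed, retentate and filtrate, and check that the amounts balance. The retentate gives a first estimate of free DDM, to which protein-bound detergent must be added. Since protein and thylakoid lipids may raise retention, I would set the lipid dose from an assay of total DDM in the actual concentrate.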